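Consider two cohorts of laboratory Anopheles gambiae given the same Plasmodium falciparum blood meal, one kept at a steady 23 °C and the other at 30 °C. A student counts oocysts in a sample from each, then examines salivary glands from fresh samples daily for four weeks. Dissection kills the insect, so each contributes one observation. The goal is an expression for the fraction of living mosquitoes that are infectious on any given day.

A curve forced to level off at oocyst prevalence would finish several times too high at 30 °C. To see why, follow one survivor through three conditions.

First, it must acquire oocysts, which happens with probability O.

Second, that infection must eventually deliver sporozoites to the glands, with conditional probability C. Heat keeps doing damage after establishment, so C is close to one at 23 °C but plunges above 28 °C. Expect roughly one in seven at 30 °C, although that size is tentative.

Third, a successful infection must have matured by day t, with probability F(t).

The chain rule gives p(t) = O × C × F(t). Since F approaches one, the ceiling is O × C, however quickly development proceeds.

Among m midguts, the positives therefore follow Binomial(m, O), and among n gland dissections they follow Binomial(n, p(t)). Maximise the product of these likelihoods separately for each temperature. Midguts determine O, the timing of the rise determines F, and its final height determines C. Confirm C by dividing the observed plateau by oocyst prevalence.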